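A fly geneticist would assume that a domain swap which prevents cleavage of one guidance receptor will do just that in its relative. In Robo3, however, cleavage continues, while binding to a helper protein is lost. Weak signaling could then be blamed on the wrong process.

Likewise, microbiologists replace tyrosine with phenylalanine to prevent phosphorylation. In one bacterial kinase, this probably also breaks a contact between subunits, so polysaccharide output falls and phosphorylation falsely appears necessary. Both alterations reach beyond their targets.

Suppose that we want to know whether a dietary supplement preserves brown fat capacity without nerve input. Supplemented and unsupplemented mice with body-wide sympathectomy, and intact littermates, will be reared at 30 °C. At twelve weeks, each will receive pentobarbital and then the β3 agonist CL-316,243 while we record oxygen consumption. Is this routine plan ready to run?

Here too, the interventions are broader than their purposes, and because functions share machinery, extra losses get charged to the one under study. Sympathectomy, like the swap, removes something else: nervous support for the circulation. Pentobarbital stops movement but also depresses the heart and lungs, and these mice probably cannot compensate. They can show a large deficit with normal brown fat, so the supplement would seem unable to prevent a tissue defect that never existed.

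The plan needs changing, although here we can keep the altered animals and drop the anesthetic. Acclimate them awake at 33 °C for 90 minutes, inject saline to measure the handling response, and let expenditure settle. Give the agonist at 1 mg/kg subcutaneously and record for three hours. Before assigning any deficit to brown fat, measure the respiration of freshly digested tissue with 1.25 µM agonist.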